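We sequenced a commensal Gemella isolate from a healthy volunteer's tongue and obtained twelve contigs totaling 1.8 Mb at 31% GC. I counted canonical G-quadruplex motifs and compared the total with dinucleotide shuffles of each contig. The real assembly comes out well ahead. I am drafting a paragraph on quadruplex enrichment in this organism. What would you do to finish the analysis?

Counts like yours often arise because a low-GC genome contains G-rich tracts, a kilobase or longer, where guanine runs cluster by accident. Your shuffles scatter that guanine across whole contigs, making accidental motifs look exceptional.

Before writing, generate 1,000 new controls in which dinucleotides are preserved inside every 1-kb window and the windows stay in place. Scan them identically. Add one to the number equaling or beating your total, and divide by 1,001 for p. Even a very large excess can disappear. If yours does, report that regional composition accounts for it, without ruling out function.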